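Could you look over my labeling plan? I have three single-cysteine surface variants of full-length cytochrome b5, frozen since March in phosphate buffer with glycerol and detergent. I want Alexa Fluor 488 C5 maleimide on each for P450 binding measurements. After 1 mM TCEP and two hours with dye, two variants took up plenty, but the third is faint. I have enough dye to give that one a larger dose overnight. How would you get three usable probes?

Check reduction before spending more dye. The faint variant may be a disulfide dimer, which in b5 can resist TCEP for unknown reasons. Overnight incubation would let dye attach to lysines, and that product can still report binding.

1. Run each variant untreated, TCEP-treated and DTT-treated on nonreducing SDS-PAGE. Start with 10 mM DTT for 30 minutes at room temperature, and adjust until the band at twice the monomer mass is essentially gone.
2. Reduce each batch accordingly. Use TCEP only where the gel supports it.
3. Desalt thoroughly, since DTT consumes maleimide.
4. Immediately add fivefold dye for two hours at room temperature near pH 7.4, then remove free dye. Cysteine-free b5 treated alongside should remain nearly unlabeled.
5. Divide the heme-corrected absorbance at 493 nm by 72,000 M⁻¹ cm⁻¹ and the path length. Expect about one dye per protein. If it is low, revisit reduction and desalting.
6. Map tryptic peptides by tandem mass spectrometry, allowing +698.099 and +716.110 Da on cysteine, lysine and the amino terminus. Accept probes labeled only on cysteine.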